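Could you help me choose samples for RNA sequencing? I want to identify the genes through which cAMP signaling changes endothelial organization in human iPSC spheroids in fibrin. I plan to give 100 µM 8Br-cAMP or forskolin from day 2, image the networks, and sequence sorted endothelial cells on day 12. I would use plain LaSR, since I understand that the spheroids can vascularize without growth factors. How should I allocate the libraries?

Settle the medium before allocating libraries, because plain LaSR could leave out the response you want to explain. For at least one human pluripotent line in fibrin, 100 µM 8Br-cAMP produces endothelial sheets when VEGF and FGF2 are added, and unsupplemented cultures miss that effect. Untreated networks are similar by two weeks in the two media, so good controls would give you no warning.

1. Give 6 µM CHIR99021 on days 0–2, then replace the medium completely. Protect the fibrin with 5 µg/ml aprotinin, except on days 2–4.
2. On days 2–12, apply vehicle, 8Br-cAMP or forskolin in serum-free LaSR, both with and without 50 ng/ml VEGF plus 20 ng/ml FGF2. Refresh every three days. Use at least three gels for each of these six groups.
3. Confirm that your line forms networks in both vehicle groups. If the unsupplemented gels fail, try the lowest supplementation that supports networks as your second condition.
4. Image on day 6 and again on day 12 before harvesting. Measure final vessel area, branch count, branch length and diameter. Score sheets and rounded cells separately, as tracing software can overlook them. Judge forskolin on its own images, since it need not copy 8Br-cAMP.
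5. Compare every treatment with the vehicle in its own medium, and repeat in independent differentiations. For expression, fit medium, treatment and their interaction, with differentiation as a blocking factor. The interaction asks whether the treatment response changes with the supplements.

Cutting back to one medium would require clear, matching effects across two differentiations for your compounds, 20 µM DAPT and 250 nM LDN-193189. Sheets in only one medium would already rule that out.

If libraries are scarce, leave forskolin for later. Sequence vehicle and 8Br-cAMP in both media, from at least three differentiations.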